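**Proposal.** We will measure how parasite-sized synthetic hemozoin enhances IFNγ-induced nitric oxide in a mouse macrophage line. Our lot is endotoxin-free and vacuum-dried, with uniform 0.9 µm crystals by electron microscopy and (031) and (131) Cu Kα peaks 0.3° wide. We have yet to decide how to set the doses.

**Review.** Weighing is customary, though equal weights of a powder can conceal unequal surfaces. That is probably why nanocrystalline hemozoin boosts this response about threefold when parasite-sized crystals give twofold. Such inflation needs undersized crystallites, and your microscopy and peak widths together exclude them. Natural pigment can be more active and would need its own comparison, but your question concerns the synthetic crystal.

Go ahead and dose by mass. Use 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, and measure nitrite at 24 hours. Divide the value for crystals plus IFNγ by that for IFNγ alone.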